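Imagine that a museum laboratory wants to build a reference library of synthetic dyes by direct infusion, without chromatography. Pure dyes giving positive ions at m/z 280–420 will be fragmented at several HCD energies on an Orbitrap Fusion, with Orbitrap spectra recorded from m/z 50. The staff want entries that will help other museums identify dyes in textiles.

**1. Why might the planned range give incomplete reference spectra?**

Although a start of 50 works on a Q Exactive, a Fusion can detect fragments poorly above about five times its first mass. These dyes could have weak peaks above m/z 250, whether they arrive by infusion or from a column. The library would preserve that distortion.

**2. How can the staff tell whether their instrument does this?**

They must measure it, because the evidence amounts to a few qualitative examples and the picture changes between labs. They should infuse a dye near 400 that fragments on either side of 250, then alternate starts of 50 and 85 several times. Collision energy and all other settings must stay fixed, and they should compare absolute intensities.

**3. Which start should the library use?**

If ions above 250 reliably strengthen while those at 85–250 remain similar, they should build it from 85, accepting the loss of smaller fragments. If the heavy ions are no stronger, they should build it from 50.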